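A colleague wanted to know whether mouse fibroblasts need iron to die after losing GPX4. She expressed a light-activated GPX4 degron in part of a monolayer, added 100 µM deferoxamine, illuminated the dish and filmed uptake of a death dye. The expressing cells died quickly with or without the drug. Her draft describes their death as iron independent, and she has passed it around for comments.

Most people would first try a longer deferoxamine pretreatment, but even hours of it can leave these cells unprotected. The drug crosses membranes poorly, and cells that abruptly lose GPX4 probably die using iron already inside them. It may stop death reaching their neighbors while missing that internal pool.

Before keeping her conclusion, she should use membrane-permeable 2,2′-bipyridyl at 100 µM, against 0.1% DMSO. She can start with a 30–60 minute lead before illumination and leave it in throughout. She should mark expressing cells beforehand, since their tag will disappear, and compare areas under the death curves separately for them and their neighbors.

Protection of the expressing fibroblasts would support iron dependence, provided GPX4 still degrades. Bipyridyl binds other metals too, so she should corroborate with 3–5 µM ferrostatin-1 given before light. Unlit bipyridyl wells will reveal drug toxicity, and a degron-free construct will reveal light damage.

The evidence for this difference is narrow and labs disagree, so she should compare both chelators in her fibroblasts.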